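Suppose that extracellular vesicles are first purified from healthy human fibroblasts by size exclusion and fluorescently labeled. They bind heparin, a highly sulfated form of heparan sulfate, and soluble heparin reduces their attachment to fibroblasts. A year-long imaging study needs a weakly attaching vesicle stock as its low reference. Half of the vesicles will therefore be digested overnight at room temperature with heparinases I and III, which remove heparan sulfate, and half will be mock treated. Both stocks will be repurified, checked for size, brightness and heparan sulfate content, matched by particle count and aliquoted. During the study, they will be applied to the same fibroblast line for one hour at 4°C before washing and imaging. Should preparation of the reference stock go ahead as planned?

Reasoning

An overnight incubation at room temperature could age or aggregate the vesicles, and repurification could change their recovery or brightness. The mock treatment, size and brightness checks, and matching by particle count cover these possibilities. Carried-over heparinase could strip the recipient cells, but the enzymes are much smaller than vesicles and should separate well, and any traces would act slowly at 4°C.

The harder question is which surface supplies the heparan sulfate used for attachment. Vesicles that bind heparin display heparin-binding proteins. Soluble heparin most simply reduces attachment by occupying those proteins, so that they cannot engage heparan sulfate on the fibroblasts. Both observations therefore fit a protein on the vesicle binding a sugar on the cell, and neither shows that the vesicle's own sugar is needed. Digesting the vesicles leaves the cellular chains intact and does not cleave the proteins. At 4°C, with uptake suppressed, this surface binding is what the images will measure.

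Digestion could still weaken attachment if vesicle heparan sulfate tethers a bridging protein, such as fibronectin, that is then lost during repurification. However, removing the chains could also free binding sites that they previously occupied, and it would reduce the negative charge that repels the cell surface. Attachment could thus stay the same or even rise. The planned checks would not reveal this, because a stock can have normal size, normal brightness and no heparan sulfate while still attaching strongly.

Preparation should not go ahead as planned, since the digested stock is more likely than not to fail as a low reference, although the direction of any change is uncertain. A small batch should first be digested and compared with mock-treated vesicles in the actual one-hour assay at 4°C, with soluble heparin included as a benchmark for low attachment. The full stock should be committed only if digestion produces a large, reproducible decrease.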